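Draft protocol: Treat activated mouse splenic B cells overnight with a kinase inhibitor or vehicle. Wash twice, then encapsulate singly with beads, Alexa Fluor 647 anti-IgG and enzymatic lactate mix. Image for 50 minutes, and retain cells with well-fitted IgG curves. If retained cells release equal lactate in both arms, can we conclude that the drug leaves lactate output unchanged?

Comments: One readout decides which cells count toward the other. When cells and shared reagents can spoil that readout, a quality filter may select by physiology.

Here, many B cells fade the dye when the mix is present, probably by oxidizing it, and these tend to release more lactate. Rejecting their curves could trim high producers from both arms and hide a drug effect. Fading makes IgG unmeasurable, and has to be scored first:

1. Run both arms with and without mix, imaging every ten minutes.
2. Calculate each occupied droplet's greatest percentage loss from its initial whole-droplet intensity.
3. Flag values above the kit-free occupied droplets' median plus three standard deviations.
4. Report each arm's flagged fraction, and compare lactate with those cells included.
5. If many are flagged, use kit-free IgG results.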